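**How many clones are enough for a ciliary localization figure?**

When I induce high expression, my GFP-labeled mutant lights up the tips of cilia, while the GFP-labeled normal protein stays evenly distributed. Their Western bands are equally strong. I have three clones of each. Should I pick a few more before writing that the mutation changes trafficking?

More clones won't settle it, because they all contain GFP. Its weak self-association may trap a protein that gets locally crowded, and that can affect the mutant alone despite equal Western bands.

Put an unrelated monomeric tag, such as mCherry, on both proteins, changing nothing else. Confirm that the normal one still functions, then compare tip enrichment across all four at similar expression. Pursue trafficking if the difference survives. Otherwise, treat it as a probable artifact and cross-check by staining untagged mutant. How often this happens is unknown, so test yours.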